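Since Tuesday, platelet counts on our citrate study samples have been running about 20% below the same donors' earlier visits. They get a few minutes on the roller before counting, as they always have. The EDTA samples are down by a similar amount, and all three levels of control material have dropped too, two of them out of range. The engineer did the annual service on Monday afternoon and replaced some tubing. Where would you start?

Start with the analyzer and Monday's service. Controls and both tube types fell together, which points away from collection or mixing. Hold study results and call the engineer today, asking exactly which tubing was replaced and whether calibration was checked or any settings changed.

My first suspect is a change in sample volume or dilution from the new tubing, through a leaking connection, trapped air or the wrong bore or length. Next is a calibration factor that was altered, or wasn't updated after the work. Third is a shifted platelet threshold or gain, or a partial blockage in the counting path.

The quickest way to separate these is to compare the other control parameters before and after Monday. If red cells are down by a similar proportion, suspect aspiration or dilution, especially if hemoglobin and white cells have fallen too. If only platelets are down, compare the platelet calibration factor, histogram and MPV with last week's records.

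Meanwhile, look for bubbles, kinks and leaks, run the routine prime and cleaning cycles, check the background, and run fresh controls. Confirm that no reagent lot changed during the service. Ten replicates of one fresh EDTA sample will also help, since erratic results suggest air or a blockage, while consistently low ones suggest a fixed volume or calibration error. Don't recalibrate until the fluidics have been checked, as that could hide the fault.

After the repair, verify calibration with the proper calibrator and resume when all three controls are back near their previous means. A few fresh samples compared on another analyzer make a good final check. Use that analyzer for study samples in the meantime, on the day of collection, because citrate counts won't keep.

Flag everything measured since the service, and repeat donors where you can. Don't simply scale those results up, because the error may not have been constant.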